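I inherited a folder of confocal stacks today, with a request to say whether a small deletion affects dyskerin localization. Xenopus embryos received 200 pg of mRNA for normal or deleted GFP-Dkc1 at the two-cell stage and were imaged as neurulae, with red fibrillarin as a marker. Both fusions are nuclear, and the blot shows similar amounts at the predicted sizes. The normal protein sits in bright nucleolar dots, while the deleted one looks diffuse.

These images arise when protein made from injected mRNA finds a place in a nucleolus, so I should consider when those nucleoli were built. In a full-grown oocyte they predate the fusion, and even normal dyskerin fails to accumulate detectably, probably because the existing cores seldom give up their subunits. A diffuse mutant there would tell me nothing.

These samples were injected at the two-cell stage. Their nucleoli formed with the fusion already present, and the normal protein plainly got in. That worry does not apply, and I can make the ordinary comparison.

I will outline nucleoli in the red channel, subtract background from the green, and divide nucleolar by nucleoplasmic intensity. I will average within each embryo before comparing constructs. If the deletion brings the ratio down toward one, I will report that it impairs nucleolar accumulation. Before calling the missing stretch a targeting signal in its own right, I will check whether it overlaps a partner-binding site. The stacks I have are enough for the question I was asked.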